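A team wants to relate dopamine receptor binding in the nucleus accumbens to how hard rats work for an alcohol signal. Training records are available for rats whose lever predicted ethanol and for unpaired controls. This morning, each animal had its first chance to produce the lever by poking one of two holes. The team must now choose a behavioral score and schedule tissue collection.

Most people would use today's active-minus-inactive score and collect brains tomorrow.

1. Why wait? Reinforcement by ethanol cues may register only in some later sessions, so today's score could misrepresent the animals.

2. What should replace it? Collect about four daily scores, prespecifying comparisons with controls and binding. Distinguish sign-trackers, the lever-engaging rats, which may carry the entire effect.

3. Is the delay predictable? No, so check it locally. One laboratory reports it, while food cues elsewhere commonly succeed immediately without reported habituation. Exploration is an unconfirmed cause, and brief habituation cannot guarantee early detection.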